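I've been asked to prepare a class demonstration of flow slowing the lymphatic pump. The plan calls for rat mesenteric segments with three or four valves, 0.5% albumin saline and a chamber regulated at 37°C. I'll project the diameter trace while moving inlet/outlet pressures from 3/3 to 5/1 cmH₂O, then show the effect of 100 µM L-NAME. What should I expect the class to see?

Cooling in the classroom could slow contractions, but the regulated chamber takes care of that.

What I'm really assuming is that one standard setting will reveal the response in any specimen. A system with a small response can give nothing above background. I remember that staining for the protein LRRK2 works in human immune cells yet can miss it in normal mouse cells, probably because there is less to find.

My weak responder would be the long segment, whose resistance probably leaves too little shear. I expect an unchanged trace, and students deciding that flow doesn't matter.

Healthy three- or four-valve segments rarely slow at this gradient in plain albumin saline, whereas most two-valve segments do. I'll cut those, with spares, and rehearse. If I need a long one for display, I'll put 1 mM L-arginine in its lumen and say so. Arginine often overrides 100 µM L-NAME, so I'll demonstrate nitric oxide blockade on a separate, unsupplemented two-valve vessel.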